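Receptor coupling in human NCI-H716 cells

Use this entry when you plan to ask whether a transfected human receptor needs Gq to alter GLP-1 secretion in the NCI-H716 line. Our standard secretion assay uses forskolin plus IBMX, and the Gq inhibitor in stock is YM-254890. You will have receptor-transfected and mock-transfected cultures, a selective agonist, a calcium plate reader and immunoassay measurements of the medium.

The essential control is the stimulus alone, with and without inhibitor. In mouse GLUTag cells, YM suppresses forskolin/IBMX-evoked secretion even at 100 nM and without an introduced receptor. This can imitate blockade of a stimulatory receptor or hide relief from an inhibitory one. Whether it happens in NCI-H716 cells is open.

1. Set the dose using agonist-evoked calcium flux. Choose the lowest YM concentration giving maximal inhibition, and check that responses to 15 mM KCl remain, showing that the cells can still signal.

2. Start from conditions that work in GLUTag cells: 100 nM YM, subject to your titration, a 15-minute pretreatment, and two hours of stimulation in 1 mM glucose.

3. Run 300 nM phorbol 12-myristate 13-acetate (PMA) alongside forskolin/IBMX at 10 µM each. In GLUTag cells, PMA roughly quadruples secretion, and YM does not detectably reduce that response.

4. Collect basal, stimulus-only and stimulus-plus-agonist samples, each with vehicle and YM, from both cultures. Accept a stimulus only if YM spares it and the receptor's effect is detectable. Both checks matter, because PMA can make a receptor's effect faint or abolish it.

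5. If you need PMA but it hides the effect, try 50 mM KCl next. The evidence that it largely escapes suppression is limited, and it may or may not reveal your receptor, so repeat step 4.

6. Convert agonist values to percentages of stimulus-only secretion, keeping vehicle and YM separate so that each has its own baseline. Read the raw values too, since percentages conceal a fallen baseline. Treat any conclusion drawn solely from a suppressed baseline as provisional.

7. Make the call on the accepted stimulus. If that is PMA, note that it activates protein kinase C downstream of Gq and might mask a contribution; its ability to reveal one isn't established. Record an effect that YM reduces as supporting Gq involvement, and a clear, unaltered effect as not needing Gq.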